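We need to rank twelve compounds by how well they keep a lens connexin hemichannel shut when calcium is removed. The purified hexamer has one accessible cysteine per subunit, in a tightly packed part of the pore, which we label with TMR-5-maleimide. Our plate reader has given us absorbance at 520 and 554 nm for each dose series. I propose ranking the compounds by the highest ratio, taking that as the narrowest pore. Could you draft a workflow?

That ranking could come out backward. Absorbance at 520 nm reflects stacked dyes, and stacking takes freedom to rotate as well as closeness. With this short attachment, a relaxed pore may stack more dyes than a shut one. The effect is not established for connexins, so measure known shut and open controls before using the ratio even as a state indicator.

Rank by anisotropy, which drops when nearby dyes exchange energy:

1. Prepare hexamers with 0.05 and 0.5 dye per subunit, and run every dose on both.
2. Read polarized emission and obtain r = (IVV − G·IVH)/(IVV + 2G·IVH). Here IVV and IVH are the parallel and perpendicular signals, and G = IHV/IHH on a right-angle fluorometer.
3. Flag compounds that shift r in the sparse sample, since they may affect the dye directly.
4. Require unchanged mean lifetimes across doses and labeling levels. A quencher can raise r and make a shut pore look open.
5. Favor compounds that keep the heavily labeled sample at its shut-control r. Fit their dose midpoints and confirm the order with a flux assay.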